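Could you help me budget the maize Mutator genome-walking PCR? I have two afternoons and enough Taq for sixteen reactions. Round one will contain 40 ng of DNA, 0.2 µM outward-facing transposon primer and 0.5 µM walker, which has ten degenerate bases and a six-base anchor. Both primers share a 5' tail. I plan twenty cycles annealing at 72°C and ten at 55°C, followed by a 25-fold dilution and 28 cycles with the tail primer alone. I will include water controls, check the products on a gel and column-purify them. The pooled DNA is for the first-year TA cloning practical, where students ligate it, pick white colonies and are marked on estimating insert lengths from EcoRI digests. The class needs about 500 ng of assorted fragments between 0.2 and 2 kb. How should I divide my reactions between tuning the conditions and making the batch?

Your students will be marked on sizing inserts, so a fragment from anywhere in the maize genome will serve them as well as a true Mutator flank. That changes the budget, because most tuning in genome walking goes into removing products primed by the walker at both ends or by the transposon primer in the wrong place. Here those products are useful. They carry the tail, amplify in round two and get an A overhang from Taq like any other.

Could you end up with too little variety? I doubt it. Maize has many Mutator-related sequences, and a six-base anchor should find plenty of sites during the 55°C cycles. Very short products would be more troublesome, since they clone readily and give inserts that students can barely see. However, the shared tail makes the two ends of each strand complementary, so short molecules tend to fold shut and amplify poorly. The column will remove leftover primers, and your gel will show whether much remains below 200 bp. Some inserts will contain an EcoRI site, but most at this length won't, and students can add up the pieces.

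Yield is also unlikely to limit you. I would expect a 50 µl second round to give a few hundred nanograms or more, so four tubes should cover 500 ng even after purification losses. I am fairly confident of that, though you will know once you measure the pool.

So set aside no reactions for tuning, and make the batch with the conditions you have. On the first afternoon, run two first-round reactions and a water control. Then set up four second-round reactions, two from each DNA tube, plus one from the diluted water control, and let them finish overnight if necessary. End with ten minutes at 72°C to favour A addition. That uses eight reactions.

On the second afternoon, run the gel, pool, purify and quantify. A smear or a mixture of bands lying mostly between 0.2 and 2 kb counts as success. If you are short of 500 ng, the other eight reactions can go into more second-round tubes.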